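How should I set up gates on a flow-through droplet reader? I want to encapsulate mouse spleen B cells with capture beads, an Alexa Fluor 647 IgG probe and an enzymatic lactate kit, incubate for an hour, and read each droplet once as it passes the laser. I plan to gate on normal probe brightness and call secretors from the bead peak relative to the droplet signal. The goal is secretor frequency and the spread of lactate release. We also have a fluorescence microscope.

Check the mixture on your microscope before trusting that gate. In imaged droplets with Sigma MAK064 and splenic B cells from BALB/c or B1-8hi mice, A647 fades in roughly 10–60% of occupied droplets, probably through oxidation. Their IgG is unmeasurable, and excluding them biases the sample toward lower lactate release. If your setup behaves similarly, the brightness gate would make that exclusion automatically. A single reading cannot show what each droplet has lost, and a peak-to-droplet ratio can conceal it.

1. Prepare the identical probe with cells plus kit, cells without kit, and kit plus added lactate without cells. Include your most activated sample.
2. Hold the droplets still and image about every ten minutes for your full incubation. Use empty droplets to monitor photobleaching.
3. Measure whole-droplet intensity, I, and calculate loss (%) = 100 × (first I − lowest subsequent I) / first I.
4. Set the cutoff at the median plus three standard deviations of the losses in occupied, kit-free droplets. It may be near 10%, but derive it yourself.
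5. Inspect droplets above the cutoff for tracking errors, and report the flagged fraction for each condition.
6. Compare the mixtures. If the live-cell combination stays stable, go ahead with your reader. If the cell-free mixture fades as well, try a different dye or kit and repeat the check with live cells.
7. If only cells plus kit fade, remove the brightness gate from the lactate analysis. Get paired measurements by imaging, where you can score fading before secretion. Keep flagged cells' lactate and record their IgG as unmeasurable, never as zero.

Unless your combination passes the live-cell check, send a parallel kit-free emulsion through the reader and take secretor frequency from that, with lactate taken from the kit run's occupied droplets regardless of probe brightness.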